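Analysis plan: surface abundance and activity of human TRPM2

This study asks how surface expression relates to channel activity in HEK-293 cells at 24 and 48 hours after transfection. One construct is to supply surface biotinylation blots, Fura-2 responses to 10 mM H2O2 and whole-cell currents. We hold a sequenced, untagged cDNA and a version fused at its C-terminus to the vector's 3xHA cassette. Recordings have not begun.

**Construct.** Before collecting data, we will insert a stop codon directly after the first HA repeat and verify it by sequencing. The existing fusion is unsuitable because three copies almost abolish the peroxide response and sharply lower ADP-ribose currents while allowing surface delivery. We would be counting channels that barely work. Truncation to one copy recovers most function.

**Functional validation.** Each session will include single-HA, untagged and mock transfections. We will calculate the baseline-subtracted Fura-2 peak and current density, defined as peak current divided by capacitance (pA/pF). Pipettes will contain 0.2 or 0.6 mM ADP-ribose, always with 1 µM free calcium.

**Decision rule.** The time points will be compared only if tagged responses approach untagged responses. Weak activity alongside a surface band will be treated as suspected interference with gating.

**Detection.** Surface detection with one epitope needs confirmation. Faint bands will be addressed through loading and antibody conditions, without adding repeats.

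**Limitation.** Electrophysiological support for the shortened tag is sparse, so we will report differences from untagged channels with confidence intervals and will not assume equivalence.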